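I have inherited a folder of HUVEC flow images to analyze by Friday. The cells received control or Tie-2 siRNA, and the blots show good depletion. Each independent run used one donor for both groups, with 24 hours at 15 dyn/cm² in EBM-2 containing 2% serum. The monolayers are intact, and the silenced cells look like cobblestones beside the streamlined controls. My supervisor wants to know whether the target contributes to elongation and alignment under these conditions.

My first thought is to ask whether the medium could mislead me. That happens with VEGFR2, whose knockdown blocks alignment and elongation in M199 but spares them in low-serum EBM-2, where flow nevertheless phosphorylates it. If I were about to dismiss a protein because its knockdown looked normal, I would want both bases compared.

The target here is Tie-2, though, which HUVECs need in either medium. EBM-2 does not mask its loss, so these slides can answer the question as they are.

I will blind the filenames and trace VE-cadherin borders in five or more fields, taking over 500 cells from each channel. An ellipse fitted to each outline will give its angle to the flow and its elongation, which is the long axis divided by the short. Each channel then contributes a mean elongation, a parallel fraction and a perpendicular fraction, and I will compare groups within runs. If the numbers agree with what I see, I will report that Tie-2 is required under these conditions, without requesting more flow experiments.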